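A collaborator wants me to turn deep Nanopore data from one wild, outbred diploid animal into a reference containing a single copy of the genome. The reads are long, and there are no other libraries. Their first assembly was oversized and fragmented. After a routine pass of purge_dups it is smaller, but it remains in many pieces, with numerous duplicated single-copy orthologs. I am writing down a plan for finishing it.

I should use the flagged haplotigs, the redundant allelic contigs, to remove reads, then reassemble from scratch. Deleting contigs leaves the breaks that competing alleles caused, whereas deleting their reads lets Flye build through. So I will map to the unpurged assembly, discard reads placed on haplotigs, keep the rest, including unaligned ones, and rebuild. I will continue until purge_dups flags none, adjusting its cutoffs because filtered regions drop to about half depth. Every round gets saved, since the best compromise between contiguity and ortholog duplication, with completeness intact, may precede the last.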